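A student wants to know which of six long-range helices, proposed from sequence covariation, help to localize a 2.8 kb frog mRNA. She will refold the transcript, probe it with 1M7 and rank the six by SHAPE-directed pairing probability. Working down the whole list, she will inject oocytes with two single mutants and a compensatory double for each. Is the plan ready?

A score stands between the candidates and the decisive experiment. When such a score rewards a property that some true cases lack, those cases can be discarded unseen. SHAPE-directed folding rewards pairing in the dominant refolded structure, and can miss functional helices, probably transient or protein-dependent ones. That is why a shortlist drawn from it needs additions from an unrestrained fold.

For the loss to occur, however, the score must exclude something. Here covariation supplies the candidates, and all six get the same test. A helix with a highly reactive strand is merely injected later.

The plan is ready. She should run it in the proposed order and judge each helix by whether restoring its pairing restores localization.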